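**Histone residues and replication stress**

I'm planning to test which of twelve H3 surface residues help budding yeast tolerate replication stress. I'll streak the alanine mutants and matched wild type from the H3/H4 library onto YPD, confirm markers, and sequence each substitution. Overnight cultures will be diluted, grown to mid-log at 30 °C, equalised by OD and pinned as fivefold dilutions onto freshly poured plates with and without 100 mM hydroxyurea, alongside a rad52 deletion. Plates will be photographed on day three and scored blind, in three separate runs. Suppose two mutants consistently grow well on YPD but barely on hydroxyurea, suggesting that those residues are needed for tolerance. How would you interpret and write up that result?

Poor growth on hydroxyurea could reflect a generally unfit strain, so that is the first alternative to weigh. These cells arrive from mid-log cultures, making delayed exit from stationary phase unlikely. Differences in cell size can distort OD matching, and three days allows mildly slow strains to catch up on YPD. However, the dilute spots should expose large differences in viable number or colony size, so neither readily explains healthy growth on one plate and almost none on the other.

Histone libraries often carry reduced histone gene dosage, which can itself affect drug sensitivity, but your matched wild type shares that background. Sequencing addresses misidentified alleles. Fresh plates, blind scoring and the rad52 control make the assay itself convincing, so I would accept that these two stocks are sensitive.

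But is the substitution the only thing separating each stock from the wild type? Each is a separate clone that has been transformed, propagated and stored, and altered histones can disturb chromosome segregation and repair. A stock could have changed ploidy or picked up a second mutation that matters only under stress. It would retain its markers and H3 sequence and could grow well on YPD. It would also fail in all three runs, because each run samples the same stock. Nothing in the plan distinguishes that from a true effect of the residue. I cannot say how likely it is, but the whole claim rests on the distinction, and there are only two hits to check.

For now I would write: “Two library strains carrying H3 alanine substitutions were reproducibly sensitive to 100 mM hydroxyurea.” I would then integrate each allele into a fresh, confirmed haploid, build the wild-type control identically, and repeat the assay on about three independent isolates of each. Only if the sensitivity recurs in those isolates would I attribute it to the substitutions.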